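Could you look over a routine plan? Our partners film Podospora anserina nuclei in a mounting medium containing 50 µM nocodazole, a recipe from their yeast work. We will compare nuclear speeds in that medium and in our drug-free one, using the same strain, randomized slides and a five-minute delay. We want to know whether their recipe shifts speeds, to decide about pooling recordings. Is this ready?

A dose carried between species does catch my eye, because one that is too weak can make a real dependence seem absent. Podospora microtubule bundles can survive 175 µM and need about 350 µM for immediate removal, for unknown reasons. Reports are mixed, so anyone testing microtubule dependence should first titrate against fluorescent tubulin, using a concentrated stock.

That error, though, requires reading "drug added" as "microtubules gone". You are asking only what this particular recipe does to speed. Bundles may well survive, but they would do so in your partners' recordings too, and your comparison remains the right one.

Run it as written, at 50 µM, and judge the speed difference and its confidence interval against what you can tolerate when pooling.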